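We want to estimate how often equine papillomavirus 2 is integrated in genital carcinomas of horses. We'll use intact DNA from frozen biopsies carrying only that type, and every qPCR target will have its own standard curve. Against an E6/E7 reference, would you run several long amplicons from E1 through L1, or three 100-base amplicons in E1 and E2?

**Best answer:** Unequal amplification efficiency is the usual objection, but your separate standard curves allow for it.

The larger issue is counting a variable event by one of its appearances, which turns the other appearances into zeros. Plankton surveys do this when they count a diatom's bacterial partner by its orange fluorescence, and miss populations that fluoresce red.

Your short targets would likewise reveal only circles disrupted at those spots, leaving others to look episomal. This happens with human cervical HPV, and I'd suspect an undercount in horses.

Choose the long amplicons, as breaks between targets don't change a ratio. Use about five of 1–2 kb, with hardly any gaps and with L2 and L1 included, and keep the reference about as long. Flag a tumour if any one drops. Set the cutoff from intact controls, then check by junction sequencing that breakpoints match the depleted regions in this virus.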